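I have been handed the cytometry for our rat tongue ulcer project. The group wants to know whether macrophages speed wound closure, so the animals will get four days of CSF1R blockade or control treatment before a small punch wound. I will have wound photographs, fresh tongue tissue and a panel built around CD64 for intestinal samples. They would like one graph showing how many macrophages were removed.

I cannot assume that macrophages are what we will remove. In acutely infected mouse tongue, similarly brief blockade takes out Langerin⁺ dendritic cells and leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like numbers roughly intact. Those dendritic cells are CD64-high, so an intestinal panel would mislabel them. That evidence is slim, and wounded rats need their own check.

I will validate Langerin and lineage markers in rat tongue, make sure my digest releases epithelial cells, and separate recruited monocytes. My graph will show absolute counts for each subset against wounded controls.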